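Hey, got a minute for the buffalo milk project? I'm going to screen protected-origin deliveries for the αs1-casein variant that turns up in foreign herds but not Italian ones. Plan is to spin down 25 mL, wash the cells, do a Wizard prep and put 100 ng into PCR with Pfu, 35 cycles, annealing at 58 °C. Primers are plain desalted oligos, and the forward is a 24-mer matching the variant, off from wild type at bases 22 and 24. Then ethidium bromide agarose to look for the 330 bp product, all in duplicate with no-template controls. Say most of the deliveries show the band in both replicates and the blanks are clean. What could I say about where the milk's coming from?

Allele-specific PCR depends on the polymerase stalling at a mismatched 3′ end, but Pfu proofreads. Your primer has no protection, so on wild-type DNA Pfu can trim off the mismatches at 24 and 22 and extend the remainder. Authentic Italian milk should then give the same 330 bp band.

So you couldn't say anything about origin yet. Duplicates would repeat the error, and clean blanks only argue against reagent contamination. Switch to a non-proofreading hot-start Taq, and set the annealing temperature using known wild-type and variant DNA. Once wild type stays blank, retest the deliveries and confirm positives by sequencing from flanking primers before calling any milk foreign.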